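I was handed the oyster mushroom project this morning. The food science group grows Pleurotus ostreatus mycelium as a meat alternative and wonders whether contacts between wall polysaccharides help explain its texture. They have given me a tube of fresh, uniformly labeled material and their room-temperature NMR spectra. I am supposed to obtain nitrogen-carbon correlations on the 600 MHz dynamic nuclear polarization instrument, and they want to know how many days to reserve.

I cannot name a number until I know that the wall is polarized. My instinct is to soak the hyphae and leave them undisturbed, but that can produce an on/off ratio of about 1 no matter how patient I am. Presumably the compact, partly hydrophobic polymers keep the radical at a distance. Grinding in the solution can bring something like thirtyfold enhancement. Squared, that is the difference between an hour and over a month, so the mortar matters most.

First I will wash the mycelium well, because fresh cells might reduce the radical. I will also save an unground portion. Texture depends on structure, so I want conventional spectra from before and after grinding.

On the day, I will dissolve AMUPol to 10 mM in d8-glycerol/D2O/H2O at 60:30:10 by volume and add 50 µL to about 5 mg of moist material. Then I will grind the two together thoroughly for 10–15 minutes. If I am nervous about reduction, I should keep everything cold before I even consider stopping early. About 3 mg of the well-hydrated paste goes into a 3.2 mm sapphire rotor, which I will cool to roughly 100 K.

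Next come two carbon cross-polarization spectra with identical settings, one with microwaves and one without. I need ε = I(on)/I(off) for the anomeric carbons at 99–105 ppm, since a tall glycerol peak only tells me about the solvent. I will measure buildup on those same wall peaks and hope for 3–5 seconds with ε around 30.

If the wall responds poorly, especially with sluggish buildup or strongly enhanced solvent, I will regrind. If nothing responds, I will examine the radical stock and the microwaves.

The timing and targets come from just one fungus, so I may have to adjust them for Pleurotus. I will send the group a booking estimate once I have tested this rotor.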